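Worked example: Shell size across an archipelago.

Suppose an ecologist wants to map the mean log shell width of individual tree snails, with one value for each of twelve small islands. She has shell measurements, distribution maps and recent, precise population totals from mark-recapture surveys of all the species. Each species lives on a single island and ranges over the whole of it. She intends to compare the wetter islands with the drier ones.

The customary approach weights each species by population divided by range area. Its weakness is that a range-wide density may misrepresent any one locality, often making equal species weights as good or better. Here, however, each range coincides with one mapping unit, so the quotient is a measured density for that very island.

The ecologist should therefore proceed normally. For each species she calculates d, its population divided by island area, and then takes Σdt/Σd for the island, where t is log shell width. Equal weighting would discard good local information.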